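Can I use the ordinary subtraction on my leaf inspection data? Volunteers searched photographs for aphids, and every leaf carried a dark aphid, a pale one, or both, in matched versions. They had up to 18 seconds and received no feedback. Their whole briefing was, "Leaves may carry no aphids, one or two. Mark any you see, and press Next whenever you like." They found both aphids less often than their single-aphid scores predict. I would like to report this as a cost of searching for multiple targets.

Yes, go ahead. That subtraction can mislead when people who get no feedback are promised at least one target. They then refuse to give up before their first find, but feel free to leave after it. This lifts single-target accuracy while doing little for finding both, and the apparent cost grows.

Your volunteers were told that a leaf might carry no aphids, and they could press Next at any point. Every leaf did in fact carry one, but nobody promised them that, and a leaf with an overlooked aphid would simply have looked clean. There was no guarantee to push up your baseline, so you have no reason to rerun or adjust anything.

For each volunteer, multiply the hit rate for dark aphids alone by the hit rate for pale aphids alone. Subtract the proportion of two-aphid leaves on which both were marked. Average these differences and give a confidence interval. That is your estimate of subsequent search misses. Put the three component rates and your exact briefing beside it so that readers can compare it with other work.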